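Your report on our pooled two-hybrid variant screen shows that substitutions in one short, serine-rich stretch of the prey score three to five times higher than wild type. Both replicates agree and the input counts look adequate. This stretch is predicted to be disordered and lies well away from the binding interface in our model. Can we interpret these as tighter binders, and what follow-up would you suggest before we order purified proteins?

Not yet. My best bet is that these substitutions raise the amount of prey protein. A disordered, serine-rich stretch is a good candidate for a phosphodegron or PEST-like element, and two-hybrid scores reflect abundance as well as affinity. Agreement between replicates shows that the effect is reproducible, but cannot distinguish the two.

The other possibilities are bait-independent reporter activation or improved nuclear localisation, followed by a real binding gain through relieved autoinhibition or a contact missing from the model. Growth selection is also nonlinear, so a fivefold score need not mean a fivefold change in any of these.

I would follow up in this order:

1. Revisit the existing data. If many chemically different substitutions raise the score, especially at serines or neighbouring prolines, you are probably destroying a regulatory motif. A few specific substitutions would better fit a new contact.
2. Rebuild three or four high scorers, wild type and a neutral variant individually. Test each by quantitative β-galactosidase assay against your bait, empty bait and, if available, a partner that binds elsewhere on the prey. Signal with empty bait indicates an artefact, while a similar gain with both partners suggests abundance or localisation.
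3. Blot the same cultures for the prey tag, using three transformants each, a loading control and a dilution series. This is the quickest informative test. If levels are higher, a cycloheximide chase over about two hours will show whether turnover has slowed. If it has, you can also spot the strains on selective plates containing 75 µM MG-132, 0.5% DMSO and 0.003% SDS (for uptake), beside DMSO/SDS controls. Wild type catching up would suggest that the variants score higher by escaping the proteasome. That dose is only a starting point, so check that cells still grow and wild-type prey accumulates.
4. If levels match and the gain is specific to your bait, confirm it by swapping the fusion orientation or by co-immunoprecipitation normalised to input.

For variants that pass, order wild type and the best two, with the disordered stretch included, and measure affinity by BLI, SPR or ITC. Bear in mind that protein made in E. coli will generally lack the relevant phosphorylation, so an effect that depends on it could disappear. A Phos-tag gel of yeast extracts, with and without phosphatase, is worth running before you choose the expression host.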